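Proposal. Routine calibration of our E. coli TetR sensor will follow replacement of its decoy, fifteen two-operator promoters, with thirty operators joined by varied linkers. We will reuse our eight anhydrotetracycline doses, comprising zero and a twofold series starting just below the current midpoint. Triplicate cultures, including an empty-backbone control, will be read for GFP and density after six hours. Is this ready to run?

Review. Plasmid burden would be the customary objection, but the backbone control and density readings will expose it. My concern is that a measurement range is being carried between constructs because their site totals agree. Equal totals need not bind equal amounts of protein when the flanking DNA changes. Initiation at a promoter may obstruct binding, though spacing is another candidate explanation.

Here the new array frees the operators from their promoters, so the midpoint should drop, possibly below the lowest nonzero dose. The rising part of the curve would then be missed, leaving an unreliable fit.

Thirty bare operators sequester more TetR than thirty within promoters, and the plan needs revising for that. Because the size of the shift can't be calculated beforehand, add perhaps five twofold dilutions at the bottom, and go further if they don't reach the baseline. Run the old decoy alongside, and expect the new one to give higher leak and lower fold induction. If the old response must be preserved, also build arrays of ten and twenty operators, and select the closest match.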